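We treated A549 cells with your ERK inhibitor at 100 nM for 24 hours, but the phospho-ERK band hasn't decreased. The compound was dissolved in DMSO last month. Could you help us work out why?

An unchanged phospho-ERK band doesn't necessarily mean the inhibitor failed. MEK phosphorylates those sites, and many ERK inhibitors block ERK activity without preventing that phosphorylation. These are the likely explanations, in order:

1. The compound is working, but the readout misses it. Inhibiting ERK relieves negative feedback, so phospho-ERK can hold steady or rise. Blot for phospho-RSK relative to total RSK, or for DUSP6, instead.
2. Signaling has rebounded by 24 hours, which is common in KRAS-mutant cells such as A549. Sample earlier.
3. The dose is too low. Cellular potency is often much weaker than the biochemical IC50, so titrate upward.
4. The stock has precipitated or degraded. A month frozen in DMSO is usually fine, but check for crystals and use single-use aliquots.

To separate these, treat with 0, 30, 100, 300 and 1,000 nM for 2 and 24 hours, keeping DMSO at 0.1%. Include 100 nM trametinib as a positive control, and lyse cold with phosphatase inhibitors.

If phospho-RSK falls at 100 nM, the compound is working. Suppression only at 2 hours suggests rebound, and suppression only at higher concentrations indicates underdosing. If even trametinib leaves phospho-ERK unchanged at 2 hours, check the antibody and blot. If only trametinib works, repeat with fresh stock, and send us the lot number and blots should that also fail.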